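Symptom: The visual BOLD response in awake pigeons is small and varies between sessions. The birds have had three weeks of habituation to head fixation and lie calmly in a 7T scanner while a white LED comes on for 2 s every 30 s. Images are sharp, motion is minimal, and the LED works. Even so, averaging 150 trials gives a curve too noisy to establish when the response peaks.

Habituated pigeons doze in darkness, and rejecting sleepy trials may leave too few. With ethical approval, withhold water overnight, then offer about 0.2 ml at the beak for 1 s during every light, requiring no response. Restore water afterward. An implanted pedestal keeps head motion negligible while the lower jaw moves freely. Handle reward-related activity by logging drinking with a piezoelectric jaw sensor and analyzing the entopallium, a primary visual area. The curve still reflects light plus water. The benefit rests on practical observation, so check whether responses fade when drinking stops.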